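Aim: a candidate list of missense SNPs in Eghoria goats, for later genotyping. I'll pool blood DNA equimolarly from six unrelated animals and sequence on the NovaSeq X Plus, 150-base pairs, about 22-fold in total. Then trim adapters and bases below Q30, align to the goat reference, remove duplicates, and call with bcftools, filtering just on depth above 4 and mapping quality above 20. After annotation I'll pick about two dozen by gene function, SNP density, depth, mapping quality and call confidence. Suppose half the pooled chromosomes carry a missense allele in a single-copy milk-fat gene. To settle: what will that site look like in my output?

I'm starting from what bcftools expects. Its default model was built for a diploid individual, in whom an allele makes up none, half or all of the DNA. This pool holds twelve copies of each autosome, so frequencies come in twelfths, and an allele on only one or two copies could be dismissed as error. But the allele in question is on six of twelve. In an equimolar pool, that is just the mixture the caller expects from a heterozygote.

Will I have enough reads? Trimming at Q30 and removing duplicates might leave roughly 15 to 20 at a typical site. With 18 reads, I expect nine alternate ones, usually between five and thirteen. The chance of two or fewer is below one in a thousand, and modest pipetting differences between animals won't change that much.

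Next I wonder whether my light filters could let an artefact pass for such a site. At Q30, base errors occur about once per thousand, far too rarely to produce nine matching alternate reads. Reads from a collapsed paralogue can mimic a balanced variant, but this gene is single-copy, and paired 150-base reads should map well to its coding sequence. Some weak false calls will enter the genome-wide list, but ranking on depth, mapping quality and call confidence should largely keep them out of my two dozen.

So I expect an ordinary, confident heterozygous call, 0/1, with depth around 15 to 20, roughly equal reference and alternate counts, high mapping quality and a high QUAL score. It should pass both filters and be annotated as missense. The record will show AC=1 and AN=2 because the pool is treated as one animal. It won't tell me whether I have six heterozygotes, three of each homozygote or something between, which the later genotyping will settle.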